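A cytometrist would naturally assume that lost staining means lost protein. Yet I read that one antibody nearly stops staining the surface enzyme ADAM10 on dying T cells while the enzyme's activity climbs. A newly exposed lipid probably draws the antibody's binding site down against the membrane.

Immunoblots can mislead similarly. After oxidant treatment, a protein's usual band can fade although most of it still runs at that position, as chemical reduction after separation reveals. A reversible modification probably blocks the antibody. Both readouts count only the sites that can be reached.

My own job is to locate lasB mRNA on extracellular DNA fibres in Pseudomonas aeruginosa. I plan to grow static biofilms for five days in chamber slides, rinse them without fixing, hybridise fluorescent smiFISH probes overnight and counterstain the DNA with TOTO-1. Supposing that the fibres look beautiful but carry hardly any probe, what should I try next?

I too would be judging presence by binding, with the target pressed against something else. If the site is covered, more probe or more laser is unlikely to help. My transcript corresponds to ADAM10, and the DNA complexed with it to the membrane. Native fibres do shield this RNA, so I could wrongly abandon a transcript that is there.

The blot suggests uncovering it and looking again, except that my cover is also the structure I want to see. I'll therefore digest only partly, giving parallel wells 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C before hybridisation. I expect useful signal at 0.05–0.1 mg/mL, with some fragmentation at the top. Scrambled-probe and knockout controls will get identical digestion. I'll keep the untreated well as my structural reference and adopt the gentlest dose that clearly labels unbroken fibres.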